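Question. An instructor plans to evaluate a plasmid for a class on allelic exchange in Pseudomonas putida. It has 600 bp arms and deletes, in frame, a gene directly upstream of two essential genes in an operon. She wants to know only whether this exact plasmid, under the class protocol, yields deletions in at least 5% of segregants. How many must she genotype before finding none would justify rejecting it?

Model answer. The deleted DNA may have a further role in expressing its neighbours. Such double losses can make a dispensable gene seem vital. This probably explains why P. aeruginosa lbcA, upstream of lolB and ipk, cannot be deleted in frame but can be replaced by a co-oriented gentamicin cassette.

That error requires someone to attribute the missing mutants to the target gene. The instructor is asking only about one plasmid's yield. Downstream damage may well occur, but a low yield disqualifies the plasmid whatever the reason, so no second construct is needed.

The ordinary calculation applies. With no deletions among n independent segregants, the 95% upper bound is about 3/n. She should genotype 60 vector-free segregants, each from a separately resolved culture, and reject the plasmid if none carries the deletion.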